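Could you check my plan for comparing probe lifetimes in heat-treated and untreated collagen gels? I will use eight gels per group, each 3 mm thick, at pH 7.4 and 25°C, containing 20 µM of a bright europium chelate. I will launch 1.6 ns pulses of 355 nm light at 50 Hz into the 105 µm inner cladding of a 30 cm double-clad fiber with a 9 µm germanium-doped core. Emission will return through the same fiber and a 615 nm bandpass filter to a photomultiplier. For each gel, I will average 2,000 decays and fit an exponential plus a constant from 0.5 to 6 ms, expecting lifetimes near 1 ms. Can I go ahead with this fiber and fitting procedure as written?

Could the fiber itself glow long enough to imitate europium? Germanium-related defects can be excited at 355 nm, but their main emission is near 400 nm, which your filter rejects, and lasts roughly 0.1 ms. By 0.5 ms, it has fallen to exp(−0.5/0.1), or about 0.7%. Red emission from silica defects could pass the filter, but decays within tens of microseconds. The core also occupies only (9/105)², about 0.7%, of the illuminated area. With just 30 cm of fiber and a bright probe at 20 µM, any slower tail should be minor.

Will enough light return? Ultraviolet loss should be tolerable over this length, and the inner cladding collects from the region it illuminates. Heating may change gel scattering, but that alters amplitude, while photon travel times remain negligible against a millisecond.

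Could the prompt flash distort the photomultiplier response? The filter blocks reflected excitation, and ordinary afterpulsing ends within microseconds, well before your fit starts.

Does the timing suit the decay? Pulses arrive every 1/50 s, or 20 ms, so carryover from a 1 ms lifetime is negligible. At 6 ms, the signal is exp(−6), about 0.25% of its initial value, which constrains the constant well. Gradual bleaching would mainly reduce amplitude.

Is one exponential enough? Collagen binding could create a second probe population, but nothing stated points to one, and an intact chelate in a water-rich gel at fixed pH and temperature should decay nearly exponentially. Collagen's own nanosecond fluorescence will be long gone.

Would I go ahead, then? Yes, I would use this fiber and fitting procedure as written. I expect clean, probe-dominated decays near 1 ms and am quite confident of that, although whether heating shifts the lifetime remains for your comparison to show.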